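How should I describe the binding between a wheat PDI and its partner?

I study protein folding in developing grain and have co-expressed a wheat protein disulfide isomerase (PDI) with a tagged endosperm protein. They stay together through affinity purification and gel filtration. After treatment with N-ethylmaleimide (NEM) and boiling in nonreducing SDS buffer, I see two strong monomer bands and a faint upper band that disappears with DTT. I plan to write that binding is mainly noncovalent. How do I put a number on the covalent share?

Best answer: Hold off on that sentence, because your gel gives only a minimum. A PDI active site has two cysteines. The first bonds to the partner, and the second, resolving cysteine can undo that bond. If buried, it can apparently escape NEM and release the partner as SDS unfolds the protein. A mostly covalent complex may then run mostly as monomers, however long you block.

Start by measuring the partners' molar ratio on a reducing gel. Then change the resolving cysteine to alanine, one active site at a time. Give wild-type and mutant complexes 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer at 95°C for 5 minutes. At equal loading, the linked fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity).

A ratio near 1:1 and much greater linkage in a mutant point to bond loss during preparation, provided its complex migrates like your faint band. Report the ratio and both fractions, since mutation can also stabilize a fleeting bond. The evidence for this artifact is narrow, so let these controls decide whether it applies in wheat.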